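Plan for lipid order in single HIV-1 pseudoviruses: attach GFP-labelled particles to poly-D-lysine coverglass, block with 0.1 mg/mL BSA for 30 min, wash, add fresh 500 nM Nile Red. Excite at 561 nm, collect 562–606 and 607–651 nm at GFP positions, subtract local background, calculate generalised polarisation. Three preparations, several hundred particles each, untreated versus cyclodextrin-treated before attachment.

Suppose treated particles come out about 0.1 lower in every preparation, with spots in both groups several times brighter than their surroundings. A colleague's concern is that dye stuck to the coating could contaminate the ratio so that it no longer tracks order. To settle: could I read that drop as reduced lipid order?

Let's start with what Nile Red senses. Looser lipid packing admits more water and shifts its emission redward. With polarisation defined as short channel minus long, divided by their sum, lower order gives a lower value. GFP is barely excited at 561 nm, so it contributes essentially nothing.

Could the coating produce our drop? Dye can fluoresce on adsorbed BSA, but that signal also surrounds each particle, and we subtract it in each channel. Suppose spots are four times their surroundings and we misjudge background by 10%. The residue is about 3% of the particle signal. Even if its polarisation differs by 0.5, our value moves only about 0.02. To get 0.1, we would need a much larger error that differed consistently between identically coated groups. And if coating dye were all we had, we wouldn't see bright spots at GFP positions.

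Could leftover cyclodextrin bind the dye and change its spectrum? It can bind Nile Red, but we treat before attachment, then block and wash before adding fresh dye. Little should remain, and a diffuse remainder would be subtracted too. With unchanged membranes, we would therefore expect the two groups to overlap closely.

So yes, we can read the reproducible 0.1 drop as reduced lipid order in the treated particles, as expected when cyclodextrin extracts cholesterol. The spot contrast and local subtraction adequately address your colleague's concern. We should report it as a relative change, measured with the same optical settings for both groups.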